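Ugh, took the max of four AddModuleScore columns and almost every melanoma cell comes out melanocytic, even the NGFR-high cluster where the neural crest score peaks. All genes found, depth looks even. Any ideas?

The likeliest problem is that raw module scores aren't comparable across signatures. AddModuleScore draws controls from broad expression bins, which poorly match abundant genes like PMEL and MLANA. Each list gets its own offset, so melanocytic can win even where neural crest is at its peak.

I'd work through these in order.

1. Check the scales. Plot all four scores by cluster with VlnPlot and same.y.lims = TRUE. Each should average near zero over all scored cells. If melanocytic dips in the NGFR cluster but still sits above neural crest, rescore with Adjusted Neighborhood Scoring (ANS), available in R. It gives each marker 100 controls matched to its mean expression and drops markers among the 50 most expressed genes. Then take max.col() with ties.method = "first". As a starting point, leave cells unassigned when no score is positive, and call them intermediate when the top two are close.

2. Check whether the cluster is transitional. Make a DotPlot of MITF, PMEL, MLANA, NGFR, SOX10 and AXL. Neural crest-like cells should keep SOX10 and largely lose pigment genes. If individual cells strongly express both NGFR and pigment genes, an intermediate label is the right one.

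3. Look at the lists. Shared genes blur the scores, and barely detected genes flatten them even when every name is found. Remove overlaps and genes seen in almost no cells of any cluster, then rescore.

4. Consider ambient RNA if these are tumor samples. PMEL and MLANA in T cells or fibroblasts are the giveaway, in which case run SoupX or CellBender before scoring.

Score within malignant cells only, pooled across samples. ANS scores are relative, so they can hand some cells to every state even if one is absent, and they can undercall a state that really dominates. Confirm each label against its markers before reporting proportions.

If the per-cell calls remain unstable, label whole clusters from their mean ANS scores and marker genes, and show the scores as continuous values. Switching to UCell or AUCell and taking the raw maximum can reproduce the same problem.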